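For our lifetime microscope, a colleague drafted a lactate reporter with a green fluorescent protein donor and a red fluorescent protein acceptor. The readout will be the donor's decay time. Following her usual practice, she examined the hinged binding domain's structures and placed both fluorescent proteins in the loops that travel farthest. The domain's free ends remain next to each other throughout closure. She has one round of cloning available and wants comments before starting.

Lifetime imaging measures the same energy transfer, so travel alone remains a poor guide. Two inserted proteins may hinder folding or closure, whereas neighbouring ends can give a strong response, probably through fluorophore rotation. She should fuse both proteins to the intact domain's ends and screen every available pairing of native and circularly permuted forms. With and without lactate, she should calculate E = 1 − τ(sensor)/τ(donor alone), keeping reproducible, reversible changes of either sign. Evidence for this preference is thin, so she should revisit the loops if every pairing fails.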